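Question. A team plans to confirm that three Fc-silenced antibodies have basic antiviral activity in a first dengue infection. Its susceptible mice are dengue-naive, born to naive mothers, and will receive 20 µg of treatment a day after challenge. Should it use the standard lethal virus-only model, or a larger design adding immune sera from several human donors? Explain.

Model answer. A simplified model can mislead when it changes what a treatment competes with. In enhanced dengue, candidates that fail against mouse serum can protect against human serum, probably because they must outcompete different antibodies. Choosing treatments for that disease calls for human sera.

This effect requires pre-existing antibodies against the virus. These mice have none, whether their own or maternal, and none belongs in the infection being studied. There is thus no enhancing repertoire to misrepresent, and adding one would spend animals on a different question. The team should use the virus-only model, comparing each candidate's survival curve with that of a nonbinding Fc-silenced control.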